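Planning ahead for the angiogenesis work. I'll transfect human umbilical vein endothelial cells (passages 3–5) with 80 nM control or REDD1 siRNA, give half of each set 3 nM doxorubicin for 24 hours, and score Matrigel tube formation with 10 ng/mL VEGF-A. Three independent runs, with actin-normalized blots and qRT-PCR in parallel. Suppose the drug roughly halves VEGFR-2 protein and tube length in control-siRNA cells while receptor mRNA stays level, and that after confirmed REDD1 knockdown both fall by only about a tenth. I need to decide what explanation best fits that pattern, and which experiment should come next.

A fall in VEGFR-2 protein with steady mRNA points to slower synthesis or faster degradation. Knockdown shrinks the loss from about 50% to 10%, so roughly four fifths of the effect depends on REDD1, provided each drug-treated group is compared with its own untreated siRNA control. REDD1 is induced by DNA damage and inhibits mTORC1 through the TSC complex, which offers a direct route to reduced translation.

General toxicity deserves consideration, since damaged cells lose receptors and form poor tubes. To explain this pattern, however, it would have to halve the receptor relative to actin, spare its transcript and largely disappear when one gene is silenced. Doxorubicin at 3 nM for 24 hours is far below the exposures that usually kill endothelial cells acutely. Some slowing of division is possible, but this contributes little to a short tube assay seeded with equal numbers of viable cells. Toxicity is therefore an unlikely explanation.

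An off-target effect of 80 nM siRNA is also possible. It would need to reverse both drug responses by coincidence, when the intended target already provides a coherent mechanism. That is unlikely, and a second sequence can be included in the follow-up.

The best explanation is that doxorubicin acts through REDD1 to suppress mTORC1 and reduce VEGFR-2 translation, weakening VEGF-driven tube formation. The next experiment should test translation directly by polysome profiling in the same four groups, measuring VEGFR-2 and actin mRNA across the fractions, with REDD1, phospho-S6K and phospho-4E-BP1 blots alongside. The expected result is that the drug induces REDD1, lowers both phosphorylation signals and moves receptor mRNA from heavy polysomes to lighter fractions, with knockdown largely preventing these changes. If polysome loading stays unchanged, a cycloheximide chase should follow to test for faster receptor degradation.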